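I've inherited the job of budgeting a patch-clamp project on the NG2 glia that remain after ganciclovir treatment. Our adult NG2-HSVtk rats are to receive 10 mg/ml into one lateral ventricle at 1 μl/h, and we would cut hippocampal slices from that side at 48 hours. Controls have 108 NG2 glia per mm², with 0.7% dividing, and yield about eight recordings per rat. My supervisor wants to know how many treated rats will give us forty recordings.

I should recommend changing the schedule before ordering any rats, because at 48 hours there will probably be almost nothing to patch.

Five animals would suffice if the drug removed only the cells dividing at rest. However, NG2 glia respond to vacancies by dividing, and the running pump then kills the responders. That cycle seems quick enough to consume practically the whole population in two days. Even tripling the order as a precaution would miss the scale of the loss.

Our daily dose is 10 × 1 × 24 = 240 μg. At that dose I expect about 15% to remain after one day, or 16 cells per mm², and under 1% after two. If yield follows density, eight recordings per rat becomes fewer than 0.08, and forty recordings would take over 500 rats.

I'll propose a pilot with lower doses and collection within the first day, checking slice health because neurons can die too. Not every lab sees the same depletion, so our own NG2/Olig2 counts will set the final budget.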